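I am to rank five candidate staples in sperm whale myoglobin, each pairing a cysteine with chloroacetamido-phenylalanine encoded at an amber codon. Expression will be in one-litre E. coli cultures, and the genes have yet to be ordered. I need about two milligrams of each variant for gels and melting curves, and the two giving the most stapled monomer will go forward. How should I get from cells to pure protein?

These chains will already carry a reactive group when I break the cells, but I won't score them until after purification. Until such a group finds its intended partner, it remains available to others. Whatever I attach to the molecule or put it through can therefore affect the products, and I would credit the outcome to the design.

My habit would be a C-terminal His tag, since it leaves amber-truncated chains behind. But myoglobin bearing this electrophile forms variable amounts of dimers and oligomers when tagged and nickel-purified, even at good sites. Nobody knows why. The histidines might attack the electrophile, or the resin might crowd the chains together. The evidence is limited, but with monomer as my score, I could easily throw out my best position.

So I'll order all five genes without a tag, because cleaving one off later may be too late. I'll lyse in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, load onto SP Sepharose, and elute with a gradient to 500 mM NaCl, checking fractions for truncated chains. After concentrating each pool, I'll leave it overnight near pH 8.5 to encourage the remaining staples to close. Only then will I run the variants beside the unstapled parent and rank them.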